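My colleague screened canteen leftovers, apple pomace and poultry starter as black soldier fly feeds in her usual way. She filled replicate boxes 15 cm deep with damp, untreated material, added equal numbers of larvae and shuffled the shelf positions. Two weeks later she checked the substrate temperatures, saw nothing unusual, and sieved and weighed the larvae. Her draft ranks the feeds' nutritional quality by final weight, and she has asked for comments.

Rerun the screen with core temperature recorded in every box, at least once a day from setup. Shuffling shelves balances the room's warm spots but does nothing about heat made inside the feed. One material may peak early and another late, leaving gaps that can exceed 20 °C and vanish before sieving. For now, the draft should say that its ranking could reflect temperature, nutrition or both.

During the rerun, follow pH, edge temperatures and larval position, as larvae may escape a hot middle. Weigh samples daily and express growth as 100 × ln(later weight / earlier weight) / days elapsed. Overlay the curves to see whether growth falters with heating, count survivors, and compare peak timing and time above several temperatures. Use boxes as subjects in a repeated-measures test of diet by time.

Should one feed alone run hot, regression will not reliably isolate its nutritional value. Nor would that prove heat damage, since fibre could also limit growth. Compare cooled and uncooled boxes of every feed at the same ration, moisture and density, confirm matching cooled temperatures, and see whether the weights draw closer.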